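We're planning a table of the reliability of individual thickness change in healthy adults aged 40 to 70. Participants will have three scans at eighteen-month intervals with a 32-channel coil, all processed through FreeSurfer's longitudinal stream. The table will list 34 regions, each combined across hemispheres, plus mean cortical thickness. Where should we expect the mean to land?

Best answer: The usual concern is noise from processing each visit independently, which your longitudinal stream already addresses.

What matters for the ranking is that one entry is an amalgam of the rest. Merging partly correlated measurements damps their errors, but damps the true spread among subjects as well. Its position depends on the relative size of those two effects.

For thickness, counting only the cancelled noise predicts first place, and might send you hunting for a bug when the mean falls short. Counting only cortex-wide motion errors predicts the bottom, forgetting that real thinning is also correlated across regions.

In healthy adults the reductions come out roughly even. Expect the mean near or modestly above the median, perhaps a third of the way down. That position is loose, because rankings replicate poorly. Order your table by slope variance divided by error variance, getting the former from at least four scans over more than four years and the latter from rescans days to weeks apart. Use several source cohorts, and report both components beside each rank.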